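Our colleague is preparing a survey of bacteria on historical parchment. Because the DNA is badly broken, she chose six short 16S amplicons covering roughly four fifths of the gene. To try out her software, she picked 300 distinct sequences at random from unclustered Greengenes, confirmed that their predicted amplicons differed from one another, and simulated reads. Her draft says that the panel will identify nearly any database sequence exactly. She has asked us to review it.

The check does not support the claim, because she compared the selected sequences only with one another. A small random sample leaves out almost all their close relatives. Real reads will be searched against the whole database, where a single relative differing only in unread bases prevents exact identification.

She should expect only about two in five entries to be unique, compared with one in five for V4. This expectation comes from one database and one panel, so she should count it for hers:

1. State how duplicates and ambiguous bases are handled.
2. Predict amplicons for every database entry, allowing about two mismatches per primer.
3. Retain only the bases read, without primers, and record failed amplification as its own state.
4. Group entries agreeing across all six regions.
5. Divide the number of amplified, single-member groups by the total number of entries.

She should then look up her 300 sequences in those groups and report unresolved ones with their companions. The panel remains worthwhile because it makes groups much smaller, but the draft should promise exact identification only for entries that stand alone.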